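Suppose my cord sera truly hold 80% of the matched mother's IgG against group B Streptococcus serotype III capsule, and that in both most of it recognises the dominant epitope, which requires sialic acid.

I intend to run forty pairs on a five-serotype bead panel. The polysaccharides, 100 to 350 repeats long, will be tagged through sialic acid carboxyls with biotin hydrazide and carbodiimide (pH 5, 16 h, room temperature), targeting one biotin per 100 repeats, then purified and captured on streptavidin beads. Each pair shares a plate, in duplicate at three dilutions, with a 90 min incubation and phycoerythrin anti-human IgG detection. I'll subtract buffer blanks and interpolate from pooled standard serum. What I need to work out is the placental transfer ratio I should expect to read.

The tag goes onto sialic acid, which the dominant epitope needs, so the question is how much antigen it spoils. One biotin per 100 repeats modifies about 1% of the sialic acids, or roughly one to four per chain. Even allowing for streptavidin covering neighbouring repeats, most epitopes remain available. Mother and cord also recognise the same epitope, so a modest loss would affect both alike and cancel in the ratio. Sharing a plate and standard curve does the same for calibration differences. Using dilutions within the curve's working range, I should read a cord-to-maternal ratio of about 0.8 for serotype III, with individual pairs scattering around it.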